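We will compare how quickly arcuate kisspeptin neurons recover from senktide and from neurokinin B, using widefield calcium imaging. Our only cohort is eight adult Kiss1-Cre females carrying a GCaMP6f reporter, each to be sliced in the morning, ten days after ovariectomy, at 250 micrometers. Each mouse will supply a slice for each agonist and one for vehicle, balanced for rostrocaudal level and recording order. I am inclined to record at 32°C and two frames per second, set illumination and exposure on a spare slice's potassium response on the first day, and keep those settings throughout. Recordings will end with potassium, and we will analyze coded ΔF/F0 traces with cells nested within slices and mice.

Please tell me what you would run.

Your allocation of slices looks right. Separate slices avoid carryover and receptor desensitization between agonists, while balancing level and order handles regional differences and slice aging. Ovariectomy may bring spontaneous calcium events, but the vehicle slices will show their contribution. Two frames per second is ample for recovery over minutes, and GCaMP6f decays far too quickly to limit that measurement.

I am less comfortable with choosing the imaging settings from potassium. That works when the aim is to capture a brief response and potassium provides the brightest signal you will see. Your endpoint is the tail of a response that, with senktide, may last tens of minutes because the agonist resists breakdown. Light that seems harmless during a short potassium pulse could bleach the indicator over that period, making a still-active cell appear to have recovered. The slower response would suffer more, and vehicle traces would correct this imperfectly because active and resting cells need not bleach alike.

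Nor is potassium necessarily the ceiling. Sustained firing under senktide could make some cells brighter than those in your calibration slice, and clipped peaks would distort any recovery time defined relative to the peak. I cannot tell whether either problem will occur on your rig, but a final potassium response would not exclude them, and fixed settings would carry them through your only cohort.

I would run your design with the first day's spare slice used for a full-length senktide application and washout, followed by potassium. Use the lowest illumination that resolves resting cells, keep the brightest cells near half the camera's range, and follow washout for up to an hour, reducing the light if unresponsive cells fade appreciably. Then fix the settings and a common recording length from that trace, long enough to see senktide recover before potassium goes on.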